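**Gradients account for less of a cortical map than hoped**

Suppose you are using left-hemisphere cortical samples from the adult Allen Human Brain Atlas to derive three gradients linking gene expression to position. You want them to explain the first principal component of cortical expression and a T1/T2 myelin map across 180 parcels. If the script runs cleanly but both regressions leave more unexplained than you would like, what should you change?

Restore the subcortical, brainstem and cerebellar samples and refit. In this atlas, partial least squares gradients fitted brain-wide explain both of these targets better. Filtering to cortex beforehand changes the gene weights and weakens the gradients for these maps.

Fit three components with expression as predictors and the three coordinates as responses. Calculate all samples' expression scores, then interpolate only the cortical ones onto the surface. Average scores and targets within your 180 parcels, and regress each target on the gradients together. From now on, apply the cortical mask at projection.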